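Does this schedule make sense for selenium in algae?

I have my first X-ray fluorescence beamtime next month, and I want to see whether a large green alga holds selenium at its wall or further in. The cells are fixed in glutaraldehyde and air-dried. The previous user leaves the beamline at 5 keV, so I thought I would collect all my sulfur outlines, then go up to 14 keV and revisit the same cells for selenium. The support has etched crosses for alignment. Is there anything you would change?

Your cells would all receive their 5 keV exposure before you had located any selenium. That exposure can shrink a cell despite fixation and drying, possibly because it delivers around ten times the dose of a 15 keV scan at equal fluence. Selenium on a contracted wall would then plot inside the earlier outline. Your crosses cannot reveal this, because they stay put while the cell changes shape.

Ask for the energy change at the start. Photograph the algae, tune on ones you can sacrifice, and finish every 14 keV map with full spectra saved. Only then drop to 5 keV, dwelling just long enough to see an edge.

Afterwards, take fresh photographs and compare each registered sulfur edge with zinc from the selenium scan. If the gap exceeds roughly one beam width, trust the zinc or the original photograph. If zinc outlines the algae well, you can drop the sulfur scan altogether.

Labs have had mixed experiences with this shrinkage, so map a spare alga twice to see how yours behave.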